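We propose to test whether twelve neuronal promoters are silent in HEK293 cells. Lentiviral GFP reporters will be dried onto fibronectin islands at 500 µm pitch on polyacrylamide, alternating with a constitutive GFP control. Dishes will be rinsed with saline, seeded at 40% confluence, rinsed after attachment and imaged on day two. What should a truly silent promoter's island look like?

Overgrowth is the obvious objection, but day two is well before these cells form detachable mounds.

My concern is the two liquid changes over material that has only just been deposited. Moving fluid can free such material, after which the measurement no longer describes the arrangement you made. Even gentle perfusion detaches some membrane bulges from antibiotic-treated bacteria, which probably helps explain why bulges last longer under flow.

Here the vulnerable material may be vector, or lightly attached cells carrying it, and every test island borders a bright control. A silent island could therefore contain scattered green cells, and you would wrongly reject its promoter as leaky. I can't predict how many.

Rinsing at either stage can increase cross-contamination on these arrays, whereas vector left alone appears to remain largely where it was printed. Please delete both rinses. Add cells gently to the dried print, leave it still for 30 minutes at room temperature, and transfer it to 37 °C in that medium. Judge each promoter against vector-free islands that also border controls.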